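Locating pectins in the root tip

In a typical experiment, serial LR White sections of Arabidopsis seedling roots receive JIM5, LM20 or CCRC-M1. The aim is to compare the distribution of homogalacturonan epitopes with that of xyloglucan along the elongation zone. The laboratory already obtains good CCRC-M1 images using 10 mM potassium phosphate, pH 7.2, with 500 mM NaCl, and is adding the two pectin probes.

Prepare a second batch of buffer containing 100 mM NaCl (5.84 g/L). Use it whenever the JIM5 and LM20 slides are washed, and as the diluent for their anti-rat secondary. Retain the original recipe for CCRC-M1. A single shared buffer risks understating pectin, because high salt can make LM and JIM labeling weak or variable even when the mouse antibody performs well. Tolerance may differ among antibodies, and the evidence is limited. Check any faint result on serial sections in both buffers, with positive and no-primary controls, before faulting the conjugate or the root.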